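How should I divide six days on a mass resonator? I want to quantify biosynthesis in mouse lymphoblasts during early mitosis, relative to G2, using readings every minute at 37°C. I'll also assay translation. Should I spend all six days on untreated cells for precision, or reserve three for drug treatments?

Best answer: You're equating a total with one ingredient, which overestimates that ingredient whenever something else contributes. HIV researchers meet this when viral protein in culture fluid rises although particle release falls, probably because soluble protein gets counted too.

Your extra contributor may be mitotic swelling, possibly through ion uptake. More untreated cells could just give you a more precise overestimate.

So reserve the three days, and use them to inhibit swelling. It can account for the steeper mass slope even when translation increases simultaneously. Try 10 µM EIPA against vehicle, from one to four hours before mitosis onward. Check by volume or density that it works, and make sure G2 growth is intact. Treat the inhibited slope as your biosynthesis proxy only once you've shown that EIPA leaves translation unchanged.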